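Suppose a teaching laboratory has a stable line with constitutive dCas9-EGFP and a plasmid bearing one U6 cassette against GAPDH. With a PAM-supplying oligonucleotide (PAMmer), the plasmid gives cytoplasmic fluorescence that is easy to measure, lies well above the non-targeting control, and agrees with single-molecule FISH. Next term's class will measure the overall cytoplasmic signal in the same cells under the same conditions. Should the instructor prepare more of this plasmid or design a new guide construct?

**Question 1. When would a plasmid like this need rebuilding?**

It would need rebuilding if it gave inadequate labeling. In cells that express fluorescent dCas9 strongly and constitutively, one cassette can provide too little guide for obvious relocation to the cytoplasm, as is known for GAPDH and ACTB in a U2OS line. The response then is to try three or six tandem cassettes before changing the spacer.

**Question 2. Does that difficulty apply to this laboratory?**

It does not. The existing plasmid already gives a readily measured signal. The non-targeting comparison shows that the signal depends on the spacer, and the FISH agreement supports its assignment to GAPDH. Guide supply is evidently sufficient for this measurement, and the class will change neither the cells nor the conditions.

**Question 3. Which option should the instructor take?**

A new spacer would need fresh validation, and a repetitive construct would add cloning work without meeting any need. The instructor should prepare more of the current plasmid, deliver it with PAMmer as before, and have the students include the usual non-targeting well.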